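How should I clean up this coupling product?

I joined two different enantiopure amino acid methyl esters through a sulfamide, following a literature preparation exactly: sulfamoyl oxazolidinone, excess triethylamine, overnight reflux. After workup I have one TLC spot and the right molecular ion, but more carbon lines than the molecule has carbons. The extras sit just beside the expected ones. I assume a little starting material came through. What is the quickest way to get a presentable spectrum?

Most people would reach for another acid wash and a silica plug. Neither is likely to help, because closely paired lines suggest diastereomers. Even under literature conditions, hours in hot base can scramble the α-centres, and the unwanted isomer can reach about half the product.

Integrate resolved OMe or NH proton signals, including in any crude you saved. Confirm the assignment by spiking with product made from the opposite enantiomer of one ester.

If it is a mixture, change routes. Heat one ester hydrochloride (about 2 M in acetonitrile) with 3.3 equivalents of sulfuryl chloride, base-free, at 60 °C to reflux for 24 hours, trapping the acidic fumes. Evaporate, stir in ether for an hour, filter and concentrate. Take this up in dichloromethane (0.14 M) with 1.1 equivalents of the other hydrochloride. On ice, add 1.3 equivalents of triethylamine, topping up cold toward 2.1 if it stalls. After 30 minutes at room temperature, wash with 1 M HCl and brine, then run a column.

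The evidence for this explanation is slim, so recheck your ratio afterwards. Try electron-rich aromatic or sulfur-containing esters on a small scale first.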